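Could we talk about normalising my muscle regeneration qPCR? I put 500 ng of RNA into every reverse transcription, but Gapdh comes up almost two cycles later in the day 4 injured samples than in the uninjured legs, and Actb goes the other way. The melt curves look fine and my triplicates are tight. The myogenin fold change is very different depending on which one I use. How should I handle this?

I wouldn't use either gene alone. Both shifts are probably biological: at day 4 you have lost glycolytic fibres rich in Gapdh and gained macrophages and myoblasts rich in Actb. Two cycles alone distorts your fold change about fourfold.

1. Test several candidates on your existing cDNA, such as Rplp0, Tbp, Hprt, Ppia and Ap3d1. With equal RNA input, look for group means within about half a cycle.
2. Check them with NormFinder, which accounts for group differences, and normalise to the geometric mean of the best two or three. Don't just average Gapdh and Actb in the hope that they cancel.
3. If most candidates run late in injured samples, check RNA integrity and run a cDNA dilution series for inhibition. Your opposite shifts make those less likely.
4. If nothing is stable, normalise to input RNA and say so in the methods. Measure it fluorometrically and reverse transcribe everything together, ideally with an RNA spike-in.

You can get a provisional answer today by calculating myogenin fold change from the raw Ct values, since your input was equal. It should be clearly increased at day 4. Bear in mind that this partly reflects more myogenic cells in the tissue, so count myogenin-positive nuclei on sections if you want to make a claim about differentiation.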